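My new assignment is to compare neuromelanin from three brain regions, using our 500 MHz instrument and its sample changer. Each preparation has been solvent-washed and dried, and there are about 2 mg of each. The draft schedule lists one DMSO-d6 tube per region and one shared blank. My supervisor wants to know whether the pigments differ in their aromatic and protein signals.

That schedule could turn differences in carried-over material into apparent regional chemistry. If only around 5% of each pigment dissolves, readily soluble traces will be heavily overrepresented, and the shared blank says nothing about what each solid carries. I need a series of extracts from every pellet.

For each region, I will give 1 mg a very slow, 48-hour stir in 0.7 mL of DMSO-d6. That suffices without sonication. After centrifuging, I will transfer the clear supernatant and label the pellet for reuse. I will acquire with WATERGATE, start from the 8,000 scans suitable at 400 MHz, adjust for signal-to-noise at 5.1 ppm, and apply 1.5 Hz line broadening.

Next comes the essential addition. Every pellet gets two or three more rounds in fresh solvent, measured the same way. Dolichol should keep appearing at 1.6, 2.0 and 5.1 ppm. The 7.2 ppm aromatic signal should vanish, along with probable protein signals at 3.7, 4.6 and 5.5 ppm. Those are the very peaks we were about to compare.

I will then run water-suppressed DOSY, beginning with 200 ms for diffusion, 2 ms gradients and 32 gradient strengths. Anything outpacing the 5.1 ppm signal gets flagged, with particular attention to 6.5, 8.2 and 8.5 ppm. COSY should link 5.1 to 2.0 ppm, and HSQC should link it to carbon near 125 ppm. Signals at 0.85 and 1.2 ppm without dolichol correlations indicate other, saturated chains.

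For sizes, I will convert each diffusion coefficient D using r = kT/(6πηD) and M = (4/3)πr³ρN. Here k and N are the Boltzmann and Avogadro constants, T is 298 K, η is 2.2 mPa·s, and I assume spheres of density ρ = 1 g/cm³.

Spare solid can go for high-resolution magic-angle spinning NMR. My comparison will concern lipids and cannot rank melanin content. The solubility estimate comes from one region, and dolichol may not dominate everywhere, so I will judge each series separately.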